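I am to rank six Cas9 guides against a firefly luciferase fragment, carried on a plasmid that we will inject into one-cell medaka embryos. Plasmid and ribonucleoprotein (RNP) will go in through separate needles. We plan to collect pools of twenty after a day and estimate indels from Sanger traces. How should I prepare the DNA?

Most people would worry about cutting before injection, but separate needles rule that out. My concern is that one trace can merge copies from different places, only some of which can respond. Such a total understates the change, because the rest outweigh or offset it. Arabidopsis given extra vitamin B1 genes can show normal total transcript despite active transgenes, probably because the native copies are turned down.

Here, cutting and repair happen mainly in nuclei, while PCR amplifies plasmid from anywhere. Good guides could therefore look dead.

In zebrafish, cytoplasmic plasmid appears to stay largely unedited and can mask indels in whole-embryo lysate. For medaka that is only a suspicion, so I will pilot the zebrafish procedure with a proven genomic target cloned into the plasmid. I will homogenise on ice, pellet the nuclei, and spin them twice through 1 M sucrose at 5,000 × g for 8 minutes before extracting DNA. If I am right, they should show more editing than the saved supernatant. I will start at twice our genomic RNP dose.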